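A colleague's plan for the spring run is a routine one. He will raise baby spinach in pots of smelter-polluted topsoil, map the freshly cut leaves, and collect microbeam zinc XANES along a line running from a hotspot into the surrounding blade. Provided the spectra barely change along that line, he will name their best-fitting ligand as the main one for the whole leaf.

The last step goes too far, because similar points do not establish uniform speciation. In such spinach, spectra can vary little on and off hotspots, yet hotspots can resemble zinc histidine while ground leaf is nearer zinc malate. He should also measure a broad intact area, then grind and remeasure it to see whether preparation changes the answer, keeping the beamline, zinc foil calibration and standards the same. I recommend reporting the line as local, with its relative zinc loadings, and naming the leaf's main ligand from the bulk measurement.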